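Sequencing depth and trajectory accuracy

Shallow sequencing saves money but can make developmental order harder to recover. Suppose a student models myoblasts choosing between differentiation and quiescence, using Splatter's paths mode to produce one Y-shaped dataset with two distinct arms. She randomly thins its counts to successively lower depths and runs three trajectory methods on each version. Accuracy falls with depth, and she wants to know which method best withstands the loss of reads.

The decline can be attributed to depth. Simulated geometry confounds comparisons when added bifurcations bring non-adjacent segments together, but here every version comes from one tree whose three segments all meet. The usual analysis therefore applies. Score branch labels by normalized mutual information, and score ordering along the longest true path as (C − D)/(C + D), counting concordant pairs as C and discordant pairs as D. Plot both against depth over repeated thinnings, and prefer the method that stays accurate at the depth she can afford.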